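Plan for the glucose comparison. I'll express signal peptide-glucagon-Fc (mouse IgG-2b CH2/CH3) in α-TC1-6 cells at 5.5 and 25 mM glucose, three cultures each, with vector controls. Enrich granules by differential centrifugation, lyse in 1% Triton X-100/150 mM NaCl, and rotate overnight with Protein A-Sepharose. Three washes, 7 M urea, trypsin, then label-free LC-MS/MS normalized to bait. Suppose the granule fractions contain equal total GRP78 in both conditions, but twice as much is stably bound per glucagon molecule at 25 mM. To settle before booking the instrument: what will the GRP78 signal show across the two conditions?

The pull-down measures GRP78 that remains attached to the bait, so equal totals in the granule fractions do not imply equal signals. Free GRP78 is largely washed away, and normalization to bait corrects for glucose-dependent differences in expression, secretion and recovery. Mouse IgG2b Fc binds Protein A well, so capture should be comparable in both conditions.

One risk is that GRP78 binds the Fc or the beads instead of glucagon. It is an abundant chaperone that recognises unfolded immunoglobulin chains, so some background is plausible. However, its strongest immunoglobulin interaction is with CH1, which this construct lacks, and Protein A favours folded Fc. A shared background would shrink the ratio: at a fifth of the specific low-glucose signal, twofold becomes about 1.8-fold, and even at equal size it becomes 1.5-fold. Erasing the difference would require background several times the specific signal, which nothing here suggests. The vector controls will estimate bead binding, and tag binding too if they express Fc alone.

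A second risk is exchange during the overnight rotation. If complexes dissociated and re-formed from equal GRP78 pools, the two conditions could converge. That would require most of the original complexes to turn over, whereas the binding is stated to be stable. Triton X-100 with physiological salt is mild, and lysis without added ATP favours the slowly releasing state of GRP78. Any fractional loss during washing should be similar in both samples.

The bait-normalized GRP78 signal should therefore be about twice as high at 25 mM as at 5.5 mM glucose, a log2 difference near 1, or slightly less before background subtraction. GRP78 should be detected in both conditions, with the difference reflecting greater association per bait molecule. The instrument can reasonably be booked on that expectation.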